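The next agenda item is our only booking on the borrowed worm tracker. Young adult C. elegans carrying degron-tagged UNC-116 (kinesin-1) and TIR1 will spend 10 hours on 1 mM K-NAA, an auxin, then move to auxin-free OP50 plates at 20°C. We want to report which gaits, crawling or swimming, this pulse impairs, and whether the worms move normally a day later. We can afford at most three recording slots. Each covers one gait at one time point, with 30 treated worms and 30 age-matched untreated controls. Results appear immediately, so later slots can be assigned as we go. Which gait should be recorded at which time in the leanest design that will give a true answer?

The tempting design records both gaits as the pulse ends, then revisits whichever was impaired. It assumes that damage is greatest at washout, so that a gait which is normal then stays normal. That deserves scrutiny, because kinesin-1 does not power movement directly. It delivers mitochondria and other cargo along axons, and terminals can run for hours on what they already hold.

Nor does removing auxin restore the motor. Residual auxin must clear, UNC-116 must be resynthesised, and cargo must then arrive. Behaviour could therefore deteriorate well after washout. Degradation is usually fast and ten hours may suffice for a phenotype, but that would not make the phenotype maximal. Crawling and swimming also make different demands and need not fail together. A gait cleared at washout could be impaired the next day, with nobody recording it.

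Normal movement a day later can consequently be claimed only by measuring both gaits then. Those recordings also do double duty, since any deficit identifies a gait that the pulse impairs. An early recording is needed only for a gait that looks normal late. Staggering the cohorts lets the late recordings come first on the tracker, preserving that choice. If both are normal, one slot cannot cover both early states, and I would favour swimming for its sustained, rapid bending.

The remaining objections are smaller. Age-matched controls cover ageing, and thirty worms per group should reveal a substantial deficit. Untreated controls cannot separate K-NAA effects from motor depletion, but the stated question concerns the pulse, and a large effect of this dose alone is unlikely.

Record crawling and swimming 24 hours after washout, because delayed impairment is a real, though unproven, risk. If both are impaired, stop. Otherwise, use slot three on a staggered cohort just finishing its pulse, recording the gait that looked normal, or swimming if both did. In that last case, report early crawling as untested. I am confident this settles next-day movement, although brief intervening deficits could be missed.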